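A methyl group's NMR signal normally moves upfield when the ring of a molecular shuttle slides onto its site. Tether a large, flat porphyrin to the ring, and the signal moves downfield, probably because sliding undoes a folded contact. The rule from plain shuttles wrongly suggests that switching failed.

An antibody assay can detect most of the egg allergen in a cookie containing plenty, but under half in one containing traces. The reason is unknown. Correcting a trace reading with the recovery from a concentrated reference can therefore clear a product that should fail.

The mechanisms need not be related. Each prediction assumes that a new kind of sample behaves like the familiar kind.

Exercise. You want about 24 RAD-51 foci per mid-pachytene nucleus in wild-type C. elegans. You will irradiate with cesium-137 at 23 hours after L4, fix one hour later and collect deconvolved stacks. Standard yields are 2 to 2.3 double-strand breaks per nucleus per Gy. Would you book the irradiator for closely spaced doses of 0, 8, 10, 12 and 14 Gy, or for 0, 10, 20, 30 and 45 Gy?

Solution. The narrow series trusts an imported expectation, which will err toward its origin. Crossover markers and mammalian cells, the sources of the yield, correspond to the plain shuttle and the concentrated reference. Worm foci are the new kind of sample. If they accumulate less steeply, every dose in that series could fall short.

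The size of the gap has to be measured, and its cause is unknown. These nuclei can gain about 0.7 foci per Gy, a third of the predicted number. Including endogenous foci, expect about 12 at 10 Gy and 25 at 30 Gy. Your estimate is thus (24 − 5)/0.7, or 27 Gy.

Book the wide series, which also checks a shortfall on which laboratories disagree. Score at least six gonads per dose across two biological replicates, interpolate, and confirm independently. If position matters, prefer 30 Gy or less, because 60 Gy can erase the normal bias toward the chromosomes' outer thirds.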